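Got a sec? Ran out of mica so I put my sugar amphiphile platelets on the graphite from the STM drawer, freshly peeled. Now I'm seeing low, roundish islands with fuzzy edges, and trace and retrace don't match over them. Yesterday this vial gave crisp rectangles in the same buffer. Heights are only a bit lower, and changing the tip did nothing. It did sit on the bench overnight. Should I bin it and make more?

Don't bin it. The graphite is the likelier culprit: it's hydrophobic, so it can draw out the amphiphile's tails and reorganise platelets into soft patches. The tip then drags these around, giving fuzzy edges and mismatched traces. Height can stay similar even when the shape changes, so don't take dimensions from these islands.

Borrow a scrap of mica and image the same vial in the same buffer. Failing that, try freshly plasma-cleaned glass or silicon. Crisp rectangles mean the vial is fine.

Meanwhile, use gentler tapping and a slower scan, and check buffer alone on fresh graphite, since nanobubbles can look similar.

Only if it's fuzzy on mica too would I blame the night on the bench. In that case, repeat your usual assembly step on an aliquot before making more.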